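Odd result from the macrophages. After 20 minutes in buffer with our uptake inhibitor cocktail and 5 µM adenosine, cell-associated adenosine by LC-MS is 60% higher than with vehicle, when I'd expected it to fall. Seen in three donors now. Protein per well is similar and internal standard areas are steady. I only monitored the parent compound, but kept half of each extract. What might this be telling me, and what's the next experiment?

My best bet is that the cocktail is stopping adenosine from leaving. Equilibrative transporters run both ways, and macrophages make their own adenosine. Incoming adenosine is also phosphorylated or deaminated so quickly that parent at 20 minutes says little about uptake, so your inhibitors may be working perfectly well.

These are the possibilities, likeliest first.

1. Endogenous adenosine is trapped. The rise should then persist without added adenosine, and a labelled substrate will get around it.
2. Adenosine enters by a route you haven't blocked, such as CNT2 or CNT3, while its exit is blocked. Replacing sodium with NMDG should remove the rise.
3. Vehicle cells lose more adenosine during washing. Putting inhibitors in the ice-cold washes for every group should narrow the gap.
4. The cocktail slows metabolism, particularly if it contains an adenosine deaminase or kinase inhibitor. Parent would rise while its products fall, and testing the components separately should identify the one responsible.

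First, run the retained extracts for inosine, hypoxanthine, AMP, ADP and ATP. Lower inosine and hypoxanthine would fit reduced entry or deamination, while a lower ATP to AMP ratio would suggest stressed cells generating adenosine. Unchanged nucleotides won't tell you much, because the existing pools are so large.

Next, compare vehicle and cocktail with no substrate or 5 µM stable-isotope-labelled adenosine, with and without sodium. Sample at 30 seconds, 2 minutes and 20 minutes, and measure labelled and unlabelled parent and metabolites, using an internal standard of a different mass. If cells are scarce, prioritise the no-substrate pair and the 2-minute point. Less total label alongside more unlabelled adenosine would confirm that uptake is inhibited and endogenous adenosine is accumulating.

Quench immediately in cold solvent, since even slight ATP breakdown can swamp the adenosine pool, and save the buffer to check substrate depletion. If metabolism still obscures things, a one-minute tritiated adenosine assay counts parent and retained products together.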